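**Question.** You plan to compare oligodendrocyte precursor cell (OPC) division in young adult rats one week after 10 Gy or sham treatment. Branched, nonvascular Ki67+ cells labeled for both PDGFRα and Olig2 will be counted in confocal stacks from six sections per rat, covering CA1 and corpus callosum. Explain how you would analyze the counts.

**Model answer.** Markers define the population in perturbed tissue, so I first ask whether another responding lineage could satisfy the rule and inflate the count. That happens with NG2: dividing microglia can label for it while remaining branched, and increase about eightfold here even without a lesion. An NG2-based count therefore requires exclusion of Iba1+ microglia.

However, the error needs the intruding cells to carry the chosen markers. PDGFRα with Olig2 already excludes microglia, so these counts stand.

I would divide each rat's count by its sampled volume, keeping regions separate and treating the rat as the replicate. I would then report irradiated-to-sham ratios with confidence intervals as changes in dividing OPC density, with no microglial correction.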